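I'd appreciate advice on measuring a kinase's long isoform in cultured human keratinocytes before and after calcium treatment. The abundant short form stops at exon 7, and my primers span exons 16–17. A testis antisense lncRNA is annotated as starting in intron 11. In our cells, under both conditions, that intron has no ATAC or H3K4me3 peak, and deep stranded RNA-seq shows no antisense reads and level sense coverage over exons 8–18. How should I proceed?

Keep your primers. A distal pair misreports a long isoform when an active internal antisense promoter also makes a sense RNA that splices into the later exons, and only then would you need to move upstream of it. Your closed chromatin, absent antisense reads and level coverage show that this promoter is silent in both conditions. Measure the amplification factor per cycle, E, with a dilution series, and include no-reverse-transcriptase controls. Then calculate E^(Cq of untreated − Cq of treated) and divide by the same quantity for a stable reference gene.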